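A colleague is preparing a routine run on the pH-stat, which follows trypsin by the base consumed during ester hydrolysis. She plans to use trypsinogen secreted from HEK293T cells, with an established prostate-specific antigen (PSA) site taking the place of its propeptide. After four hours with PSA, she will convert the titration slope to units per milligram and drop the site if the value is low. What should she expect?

She should expect a value that may badly undersell the site. Without the acidic propeptide upstream, PSA-activated trypsin from these cells can have only about a quarter of the activity per milligram that it has with it. Why the segment helps is unsettled. The shortfall belongs to the protein preparation, so measuring by titration will not avoid it.

Her main construct should contain the signal peptide, intact native propeptide, PSA site and mature trypsin, in that order, with the cut releasing the N-terminal isoleucine. Her present design makes a useful comparator, especially as the gain may vary between sites. She should give both the same C-terminal His tag and check secretion by blot.

Equal amounts then go at 37°C with and without 10 μg/mL PSA. She should examine cleavage and titration rates at intervals through 24 hours, including four hours, and subtract the untreated rates. Enterokinase must stay out of these samples because it still activates the longer protein.

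She should keep the site under consideration unless both versions fail and active PSA also cuts it poorly as a free peptide.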